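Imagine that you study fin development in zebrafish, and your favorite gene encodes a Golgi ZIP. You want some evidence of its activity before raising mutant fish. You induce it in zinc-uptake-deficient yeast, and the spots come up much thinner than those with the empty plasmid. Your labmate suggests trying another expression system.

Keep those yeast, because their sickness may be the activity you wanted. Even in this host, a Golgi ZIP can apparently overload the cytosol with zinc. Plate both strains on induction medium with and without 20 µM TPEN, a chelator that crosses membranes, and reduce the dose if the control suffers. If the ZIP strain itself recovers, that fits zinc transport, since removing zinc should not fix ordinary expression toxicity. Worsening with extra zinc is weaker evidence, as any second stress might do that. Precedent is thin, so check that adding zinc back reverses the rescue.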